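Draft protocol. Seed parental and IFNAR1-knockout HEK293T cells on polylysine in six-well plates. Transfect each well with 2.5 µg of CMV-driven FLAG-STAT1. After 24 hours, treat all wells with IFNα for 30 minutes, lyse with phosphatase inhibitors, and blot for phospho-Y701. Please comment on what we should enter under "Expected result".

Comments. These cells will make the assayed protein in great excess, and a relay protein at such levels may no longer wait for its receptor. In mouse fibroblasts, overexpressed STAT1 can carry phospho-Y701 without IFNAR1, although some human lines show proper interferon dependence. Why they differ is unknown. Your knockout might therefore give a band and be mistaken for a failed edit. Don't promise a blank lane until you have run this pilot:

1. Prepare untransfected, empty-vector and FLAG-STAT1 wells of both lines, each with and without IFNα.
2. Blot lysates for phospho-Y701 and total STAT1, and take their ratio.
3. Divide the treated ratio by the untreated one. Expect about one in knockouts and well above one in untransfected parental cells, but if an untreated lane is blank, skip the division and report whether treatment produces a band.
4. If transfected knockouts show signal, test whether less plasmid removes it, or use endogenous STAT1 in untransfected cells.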